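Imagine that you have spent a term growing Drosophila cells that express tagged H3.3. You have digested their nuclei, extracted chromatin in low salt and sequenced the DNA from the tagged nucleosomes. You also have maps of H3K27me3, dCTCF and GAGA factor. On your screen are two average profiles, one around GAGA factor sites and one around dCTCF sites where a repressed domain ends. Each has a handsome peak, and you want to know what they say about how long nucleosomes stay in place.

Most of you would answer that both peaks mean short-lived nucleosomes, because H3.3 and turnover go together across the genome. You would be right about GAGA factor and probably have the domain ends backward. There, H3.3 is high where freshly made histones enter less than they do next door.

How could that be? A position that nearly always receives H3.3 could accumulate plenty of it even if replacement is rare. That explanation is untested, but it shows why an amount need not be a rate.

So pulse-label new histones in the same cells and map them. Keep your two classes apart, point all the domain ends the same way, and draw labeling, H3.3 and nucleosome density together. Ask whether labeling under the H3.3 peak lies above or below its surroundings, and whether a trough remains once you allow for missing nucleosomes. That comparison gives your answer.

Until then, call the boundary peak enrichment, and mention that slower turnover is the likelier direction. Our knowledge comes from averages in one fly cell line, so do not extend it to single loci or to mammals.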